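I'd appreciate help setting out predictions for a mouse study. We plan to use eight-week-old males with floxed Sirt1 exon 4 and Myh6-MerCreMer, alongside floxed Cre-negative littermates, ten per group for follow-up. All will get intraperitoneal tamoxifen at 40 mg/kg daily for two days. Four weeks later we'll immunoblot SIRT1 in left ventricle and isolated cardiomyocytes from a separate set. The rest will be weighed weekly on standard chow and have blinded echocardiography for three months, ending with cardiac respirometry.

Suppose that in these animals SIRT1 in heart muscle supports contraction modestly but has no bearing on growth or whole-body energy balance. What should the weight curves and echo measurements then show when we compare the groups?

Tamoxifen reaches every tissue, so deletion in liver or skeletal muscle could in principle alter weight independently of the heart. That would require Cre expression in a substantial fraction of those cells. The Myh6 promoter is strongly restricted to cardiac muscle, and tamoxifen can only activate MerCreMer where it is already made. Any tamoxifen-independent leak is likewise essentially cardiac, so meaningful depletion elsewhere is unlikely.

Activated Cre can itself depress contraction, and the controls do not share this exposure. It would need to cause a lasting deficit of several ejection fraction points to mimic the proposed effect. After two 40 mg/kg doses, any disturbance is likely to be mild and largely resolved within three to four weeks, so earlier scans should not be read as evidence about SIRT1. Tamoxifen-treated Cre-positive mice without floxed alleles would strengthen the attribution of a small later deficit.

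The shared treatments could shift both groups' values. Tamoxifen, its oil vehicle and injection stress may briefly slow weight gain, while any anaesthetic and cooling during scans will depress cardiac performance. With matched handling, these should not separate the groups, and standard chow adds no metabolic challenge. Cell isolation and respirometry are terminal and cannot affect the curves.

The weight curves should therefore overlap, with perhaps a brief shared dip after injection followed by normal growth. Once induction effects have passed, Cre-positive mice should show modestly lower ejection fraction and fractional shortening, roughly five to ten ejection fraction points at most, with a slightly larger end-systolic diameter and little change in wall thickness. The gap may emerge gradually and should be too mild to cause wasting or fluid retention. Full-length SIRT1 should fall markedly in isolated cardiomyocytes and less in whole ventricle, where non-myocytes retain it.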